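Will a sample stay where you put it once liquid arrives?

Gene-delivery vectors can be dried in tiny islands, so that cells settling on each receive one construct. Rinsing around the time of seeding can mix up the constructs, possibly by sweeping vector or loosely attached cells onto neighbouring islands.

Ionic liquids, salts that melt at low temperatures, are deposited on thin carbon films to see how they wet carbon. Large doses can push the film aside, leaving droplets on the support beneath.

In both, added liquid can move something that the analysis assumes is fixed.

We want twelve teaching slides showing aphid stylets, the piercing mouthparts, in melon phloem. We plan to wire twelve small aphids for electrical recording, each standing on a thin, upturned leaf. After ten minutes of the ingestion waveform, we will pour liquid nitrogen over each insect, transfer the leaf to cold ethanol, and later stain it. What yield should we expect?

Here too, liquid meets something lightly held, and a grip that suffices at rest may fail under flow.

| Held in place | Disturbance | Consequence |
|---|---|---|
| Vector or cells | Rinse | Mixed islands |
| Carbon film | Ionic liquid | Wrong surface measured |
| Aphid | Nitrogen stream | Feeding site unmarked |

Expect far fewer than twelve slides, because a direct stream tends to knock the aphid off and pull out its stylets.

The rinse can be omitted and the dose reduced, but the nitrogen needs redirecting. Turn the leaf so that the aphid hangs underneath, confirm that the waveform continues, and pour on the opposite face. Experience shows that even then only a third to a half of attempts retain stylets, so plan 24 to 36 freezes, plus extra for dissection losses.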